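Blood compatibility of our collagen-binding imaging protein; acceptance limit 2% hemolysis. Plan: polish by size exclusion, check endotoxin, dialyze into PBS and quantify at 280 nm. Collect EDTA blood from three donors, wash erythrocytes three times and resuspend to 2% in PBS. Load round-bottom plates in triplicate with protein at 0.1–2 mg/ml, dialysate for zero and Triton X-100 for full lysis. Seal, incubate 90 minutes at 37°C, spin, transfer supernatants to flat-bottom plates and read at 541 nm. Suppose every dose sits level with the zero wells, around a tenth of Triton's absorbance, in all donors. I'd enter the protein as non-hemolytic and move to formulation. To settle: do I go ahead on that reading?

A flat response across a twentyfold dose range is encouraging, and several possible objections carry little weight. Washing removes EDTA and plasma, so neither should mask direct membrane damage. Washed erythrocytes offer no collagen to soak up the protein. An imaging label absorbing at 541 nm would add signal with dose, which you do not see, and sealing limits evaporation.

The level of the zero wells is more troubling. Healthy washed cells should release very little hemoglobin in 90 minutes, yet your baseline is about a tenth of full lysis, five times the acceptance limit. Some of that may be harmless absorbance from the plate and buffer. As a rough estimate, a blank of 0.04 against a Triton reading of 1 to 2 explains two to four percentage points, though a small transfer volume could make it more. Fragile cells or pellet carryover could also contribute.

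Suppose, though, that much of the signal is real lysis. Would the test wells suffer the same amount? Dialysate matches their salts and any diffusible contaminants, but it contains no protein. Washed erythrocytes are more easily damaged in protein-free saline against bare plastic, which is why albumin is often added to their buffers. Your imaging protein could give similar protection. The zero wells would then contain more background lysis than the test wells, and subtracting them would erase some of the protein's own effect. For example, a background lowered from 10% to 4% leaves room for 6% hemolysis with no visible difference, three times your limit.

The protein may well be harmless, as the flat curve suggests, but so far you have shown only that lysis does not exceed that in buffer. Fresher cells or new PBS would leave the comparison unequal.

I would not pass it yet. Repeat the plate with a BSA control in dialysate matched to each dose from 0.1 to 2 mg/ml, reporting dialysate alone separately. Calculate hemolysis as test minus BSA, divided by Triton minus BSA, and proceed if the BSA baseline is low and every dose stays below 2%.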